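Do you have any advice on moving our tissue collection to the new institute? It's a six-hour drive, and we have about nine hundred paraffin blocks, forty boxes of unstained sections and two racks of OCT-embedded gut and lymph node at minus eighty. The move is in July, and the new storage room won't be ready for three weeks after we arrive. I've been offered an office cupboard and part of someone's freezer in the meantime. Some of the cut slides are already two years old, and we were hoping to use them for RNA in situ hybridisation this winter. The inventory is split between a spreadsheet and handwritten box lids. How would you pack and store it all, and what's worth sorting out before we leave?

Put the frozen tissue and inventory first. The cupboard is fine for paraffin blocks if it stays dry and below about 25°C.

1. Before leaving, photograph every lid, number the boxes and reconcile them into one spreadsheet. Confirm transfer agreements, biosafety approval and transport rules.
2. Check that the borrowed freezer is an alarmed minus eighty and fits your racks.
3. Bag the OCT boxes and bury them in dry ice in vented, insulated shippers, allowing roughly 10 to 15 kg each, with a logger. Carry them separately from the passenger airspace, or use a courier. Unload them first.
4. Pack blocks snugly in closed trays in the air-conditioned cabin, since a parked car in July can soften wax. Pad slide boxes against rattling.
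5. Seal slides with desiccant and store those intended for RNA work at minus twenty, or colder if they already are. Let them warm before opening.

For winter's hybridisation, plan on fresh sections, because RNA survives much better in blocks. Find out now which old slides have no remaining block. Test a spare of similar age against a fresh cut with positive and negative control probes before relying on them.

Box the winter study blocks separately so you can reach them, and split irreplaceable frozen samples between two shippers.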